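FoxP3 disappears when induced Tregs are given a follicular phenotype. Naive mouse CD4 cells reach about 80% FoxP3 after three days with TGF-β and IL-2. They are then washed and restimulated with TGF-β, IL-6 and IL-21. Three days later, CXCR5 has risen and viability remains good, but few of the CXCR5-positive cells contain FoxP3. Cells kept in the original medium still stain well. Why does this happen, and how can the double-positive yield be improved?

Most likely the second medium is switching FoxP3 off. IL-6 and IL-21 activate STAT3 just as IL-2 withdrawal weakens the STAT5 signal that maintains FoxP3, and newly induced Tregs are vulnerable because their Foxp3 enhancer remains methylated. TGF-β with IL-6 is also a Th17 recipe. Neither IL-6 nor IL-21 is needed, since TGF-β induces both markers unless added IL-2 suppresses CXCR5.

I would try these changes, in order:

- Use one 3.5-day culture. Seed 40,000 naive cells in 200 µl per flat-bottom well, coated with anti-CD3 and anti-CD28 (2 µg/ml each). Add only TGF-β (5 ng/ml), anti-IFN-γ and anti-IL-4 (10 µg/ml each) at seeding. Neither add nor block IL-2, as the cells' own supports FoxP3.
- Replate existing induced Tregs with only TGF-β and those antibodies.
- Add vitamin C at about 50 µg/ml from day 0 to promote enhancer demethylation.
- If replating, cut the restimulating anti-CD3 to about a quarter, because strong restimulation also destabilises FoxP3.

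Yields may differ between labs, so run these beside your current recipe. Stain daily and at day 3.5 for FoxP3, CXCR5, Bcl6 and RORγt, and choose by absolute double-positive count. In the single culture, FoxP3 appears first.

The other possibility is that the original FoxP3-negative 20% expand and supply the CXCR5-positive cells. If you have a reporter, sort positive cells before replating. Continued loss means instability, whereas rescue means outgrowth, and sorting is then the fix.

If yields remain poor, start from CD25-positive Tregs freshly isolated from immunised mice, which hold FoxP3 and gain CXCR5 in your cocktail, and consider retroviral CXCR5 if homing is all you need.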